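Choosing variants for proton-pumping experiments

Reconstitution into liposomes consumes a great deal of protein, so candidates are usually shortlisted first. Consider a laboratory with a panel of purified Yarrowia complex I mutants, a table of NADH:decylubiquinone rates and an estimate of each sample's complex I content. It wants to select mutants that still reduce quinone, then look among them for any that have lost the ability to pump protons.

Such rates arise from every enzyme in the well that passes electrons from NADH to quinone. These can include the alternative dehydrogenase NDH2, which variably survives nickel-affinity and size-exclusion chromatography. NDH2 pumps no protons, so a dead mutant carrying it can mimic the uncoupled enzyme being sought. Its insensitivity to piericidin A also mimics resistance.

Rebuild the shortlist using deamino-NADH, which NDH2 essentially cannot oxidize. Assay each preparation with 200 µM deamino-NADH and 200 µM decylubiquinone, with and without 1 µM piericidin A. Divide the absolute slope per minute of A340 minus A380 by 4.81 mM⁻¹ cm⁻¹, the path in cm and the protein concentration in mg/mL to obtain µmol/min/mg. Insensitive activity confined to parallel NADH wells indicates carryover, which varies too much for a fixed correction.

Advance only mutants that clearly exceed inhibited wild type, and use deamino-NADH for the pumping assays too. Make this decision before adjusting for content, because normalizing a sample with a quarter of the usual complex I quadruples its background.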